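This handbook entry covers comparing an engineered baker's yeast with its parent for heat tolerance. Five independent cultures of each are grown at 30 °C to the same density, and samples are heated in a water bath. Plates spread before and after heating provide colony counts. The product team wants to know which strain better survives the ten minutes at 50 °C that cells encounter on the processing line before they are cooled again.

1. Confirm what is being asked. When the question is sustained growth near 40 °C, a benefit can be hidden for a day or two, perhaps by material made at 30 °C, and strains need about seven daily passages before comparison. Here the question is survival of one ten-minute exposure. Whatever the cells bring from 30 °C belongs in the measurement, so use the ordinary survival assay.
2. Take samples directly from the 30 °C cultures at the same growth phase. Growing them hot first would change the resistance you want to measure.
3. Heat equal volumes in identical tubes at 50 °C for ten minutes, then cool them promptly, so that all receive the same exposure.
4. Plate dilutions of heated and unheated samples on YPD. Count after two to three days at 30 °C, because injured survivors form colonies slowly.
5. Divide heated by unheated colony-forming units per mL for each culture, which corrects for differences in starting numbers.
6. Compare log survival fractions with a two-sided Welch's t-test. Use one value per culture, since plates from the same culture are not independent.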